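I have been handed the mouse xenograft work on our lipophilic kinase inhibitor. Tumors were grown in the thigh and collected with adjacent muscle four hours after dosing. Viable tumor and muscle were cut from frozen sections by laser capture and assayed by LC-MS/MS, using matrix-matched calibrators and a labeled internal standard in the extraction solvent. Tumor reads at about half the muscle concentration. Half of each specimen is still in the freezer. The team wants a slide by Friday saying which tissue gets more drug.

First I need to homogenize frozen tumor and muscle from these same mice, trimmed apart, and assay them conventionally. Microdissected samples can read low by a different factor in each tissue, enough to flip a twofold difference. Our calibrators and internal standard cannot warn me, because they never went through sectioning or dissection and do not show whether bound drug was released.

For each mouse and tissue, I will divide the laser-capture concentration by the homogenate concentration. The geometric mean across mice gives that tissue's relative recovery, f, with a confidence interval. The slide should then show raw tumor-to-muscle ratio × f(muscle) / f(tumor), marked as scaled and carrying the uncertainty of both factors.

Evidence on how often recovery differs is thin, so I need this compound's own numbers. I will also check its bench stability in both matrices and note any necrosis, since a bulk piece is an imperfect match for viable tumor.

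If the homogenates are not ready by Friday, I will say that drug reaches both tissues and their order is unresolved.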